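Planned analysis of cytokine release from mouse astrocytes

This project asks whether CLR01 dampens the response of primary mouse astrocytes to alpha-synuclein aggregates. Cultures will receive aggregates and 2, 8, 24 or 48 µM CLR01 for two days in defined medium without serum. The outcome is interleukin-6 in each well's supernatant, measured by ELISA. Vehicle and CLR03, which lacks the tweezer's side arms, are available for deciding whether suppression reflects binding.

A viability pilot will decide which comparisons are valid. Simply mirroring all four doses is risky because the control can be the more toxic compound. In serum-free human fibroblasts, a day of CLR03 can lower viability above 16.7 µM, while 50 µM CLR01 is tolerated. That thinly supported figure cannot be transferred to astrocytes or longer exposures.

We will therefore expose astrocytes to each compound at 2, 8, 16, 24, 32 and 48 µM for two days, at the study's density and in its medium. Each tolerated range will end before MTT signal or nuclear count first falls below 90% of vehicle.

Where the ranges overlap, equal doses will test binding dependence. If CLR03 passes throughout, every dose will be paired. Otherwise, the remaining CLR01 doses will be expressed relative to vehicle, with concurrent viability data, and labeled as lacking a specificity test.

Should CLR03 lower both cell number and interleukin-6, we will reduce its dose, because cell loss would mimic suppression. Dividing by cell count will not suffice, since stressed survivors may secrete differently.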